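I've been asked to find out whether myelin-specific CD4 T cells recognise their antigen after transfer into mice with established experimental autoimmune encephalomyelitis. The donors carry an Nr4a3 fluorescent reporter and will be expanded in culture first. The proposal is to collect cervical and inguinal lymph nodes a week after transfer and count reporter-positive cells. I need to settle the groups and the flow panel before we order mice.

Reporter fluorescence rises after receptor signalling and then fades, whereas a division dye accumulates a record of proliferation. The two need not agree at harvest. In one chronic mouse Toxoplasma infection, expanded CD8 cells in nodes have similar Nur77-GFP with or without antigen a week after transfer, despite severalfold more full dye dilution with it. Inguinal nodes there show about as much dilution as brain-draining nodes.

My reporter, cells and disease all differ, so that gives me something to test.

I'll label congenically marked donors with CellTrace Violet. For the negative control, I want time-matched hosts with comparable disease that lack the donors' antigen, such as MOG-deficient mice immunised with a different myelin antigen. I'll compare cervical with cervical and inguinal with inguinal.

First I'll read both signals in a few mice per group on day seven, including peptide-stimulated cultured donors to confirm that the reporter responds. If Nr4a3 separates the groups, I can use it at that time. Otherwise I'll leave it out and call recognition somewhere in the host when full dilution clearly exceeds the control.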